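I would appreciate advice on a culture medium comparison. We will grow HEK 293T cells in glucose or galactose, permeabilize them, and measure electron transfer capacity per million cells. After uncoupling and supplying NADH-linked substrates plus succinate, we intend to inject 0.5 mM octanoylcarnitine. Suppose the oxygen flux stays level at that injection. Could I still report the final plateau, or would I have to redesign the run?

Marking that run as failed would throw away a good measurement. A level trace is what you should expect, because octanoylcarnitine does not stimulate uncoupled flux in permeabilized HEK 293T cells that already have NADH-linked substrates and succinate.

Redesigning makes sense for permeabilized human platelets and peripheral blood mononuclear cells. In those preparations, the same late injection may lower flux and lead to an underestimate, so it is left out by default. Your cells are HEK 293T, where it is not known to inhibit and the conventional order is appropriate.

Start each chamber with 5 mM pyruvate and 2 mM malate, followed by 1 mM ADP and 10 µM cytochrome c. Titrate CCCP to the highest flux, then give 10 mM glutamate, 10 mM succinate and your 0.5 mM octanoylcarnitine. Use this order for both culture conditions, and list the substrates with your results. Once the final plateau is steady, normalize it to cell number and use it to compare the glucose and galactose cultures.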